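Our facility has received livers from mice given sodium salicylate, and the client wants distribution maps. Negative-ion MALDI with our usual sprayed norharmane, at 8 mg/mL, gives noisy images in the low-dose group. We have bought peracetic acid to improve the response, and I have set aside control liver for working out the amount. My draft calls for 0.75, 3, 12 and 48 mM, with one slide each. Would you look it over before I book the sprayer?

The intensity gain from peracetic acid is so sharply peaked that twice the best concentration can be worse than none. With 10 mg/mL norharmane, expect little at 1 mM, roughly double the signal near 5 mM, and a loss at 10 mM. Your draft puts only one point anywhere near the peak.

Estimate your center as additive in mM = 0.5 × matrix in mg/mL, which gives 4 mM. That scaling is untested and the window is only loosely mapped, so bracket both 4 and 5 by running 0, 2, 3, 4, 5 and 7 mM.

For every level, let three equal droplets of 1 mM salicylate dry on control liver, then spray with identical settings. Express mean m/z 137.02 intensity relative to the additive-free slide, without internal standard normalization, which would cancel the improvement.

Next, put the coated liver under a polarizing microscope. Coarse, patchy crystals warn of excess additive. Adopt a level with a fine, uniform layer and an increase larger than the replicate spread, favoring less additive in a close call. Before imaging the batch, confirm fragmentation to m/z 93.03, a blank undosed liver and no delocalization in a dosed one.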